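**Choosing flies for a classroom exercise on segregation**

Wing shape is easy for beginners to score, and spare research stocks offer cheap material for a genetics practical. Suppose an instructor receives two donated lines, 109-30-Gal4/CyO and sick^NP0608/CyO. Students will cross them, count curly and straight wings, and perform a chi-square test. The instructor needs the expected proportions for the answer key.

Look up the gene in which each insertion sits before writing down a ratio. An enhancer trap can damage its host gene, and its name may give no warning. Here, 109-30-Gal4 sits in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so it enters the Punnett square as a *sick* mutant chromosome.

Removing only the CyO homozygotes predicts two curly adults for each straight one. However, the offspring inheriting both insertions also die. The key should predict essentially all curly adults, with the straight class near zero instead of one third. Exact counts are unavailable for this pairing, so an occasional survivor cannot be excluded.

To demonstrate the ordinary ratio, choose chromosomes that fully complement, as many do, and rehearse the cross before term. A fully viable straight class is absent from n adults with probability (2/3)^n, so a few dozen exclusively curly flies are ample warning. For a partly viable class, expect the fraction v/(2 + v), where v is its viability relative to curly siblings.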